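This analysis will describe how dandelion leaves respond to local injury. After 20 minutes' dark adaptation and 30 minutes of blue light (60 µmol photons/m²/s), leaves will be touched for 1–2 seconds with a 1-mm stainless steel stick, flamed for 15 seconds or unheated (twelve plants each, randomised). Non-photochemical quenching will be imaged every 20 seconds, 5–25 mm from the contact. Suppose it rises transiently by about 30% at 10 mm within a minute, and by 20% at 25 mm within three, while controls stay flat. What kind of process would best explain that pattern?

The timing gives the first clue. Reaching 10 mm within a minute and 25 mm within three implies a spread of roughly 0.15 mm per second or faster. A small solute diffusing through tissue would need many hours to cover 10 mm, so simple leakage from the wound cannot account for it.

Heat itself might spread and alter fluorescence directly. However, thermal diffusivity in wet tissue is roughly 0.14 mm² per second, giving conduction times of several minutes for 10 mm and tens of minutes or more for 25 mm. A thin leaf also sheds heat to the air along the way. Brief contact with a 1-mm tip should burn a small spot, while any radiant warming would be nearly immediate and fall steeply with distance. Neither fits a delayed response that retains two-thirds of its size at 25 mm.

The measurement could also generate quenching, since saturating flashes every 20 seconds add appreciably to weak background light. Yet the controls receive the same flashes, blue light and touch, and remain flat. Flash effects, continuing light adaptation and chloroplast movement therefore cannot by themselves explain the rise.

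The best explanation is a propagating wound signal that temporarily changes photosynthesis in uninjured tissue, most likely a variation potential with an associated calcium wave. Burning disturbs xylem pressure and releases wound compounds that travel along veins, triggering depolarisation and ion fluxes, possibly reinforced by reactive oxygen species. These changes can slow carbon fixation, reducing ATP consumption and increasing the thylakoid proton gradient, which raises energy-dependent quenching until the cells recover. The weakening with distance fits a variation potential better than an all-or-none action potential. The images would support rapid signalling within the leaf, although identifying its carrier would require electrical recordings or calcium measurements.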